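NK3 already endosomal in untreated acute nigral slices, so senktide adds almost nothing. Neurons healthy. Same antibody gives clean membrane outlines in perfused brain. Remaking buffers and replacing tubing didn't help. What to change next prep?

Most likely, tachykinins released during slicing are internalizing NK3 before you add senktide. Next prep, split the hemispheres and cut and recover one with a reversible NK3 antagonist, such as 1 µM SB222200, to check whether it protects this receptor. Fix slices immediately after cutting and after recovery.

- If the antagonist preserves membrane staining, keep slices in it until the assay, then rinse briefly and add a high dose of senktide, which may outcompete any carryover. Include a washout-only control and a senktide concentration series, since residual antagonist can distort onset and low-dose responses. If the response is slow, wash for 30 to 45 minutes.
- If internalization develops during recovery or washout, add 0.5 to 1 µM TTX to limit further release.
- If it appears immediately despite the antagonist, suspect release during dissection, and perfuse first with ice-cold, low-calcium, high-magnesium cutting solution.

Allow 60 to 90 minutes of warm recovery for recycling. Failing that, give senktide in vivo and perfusion-fix.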